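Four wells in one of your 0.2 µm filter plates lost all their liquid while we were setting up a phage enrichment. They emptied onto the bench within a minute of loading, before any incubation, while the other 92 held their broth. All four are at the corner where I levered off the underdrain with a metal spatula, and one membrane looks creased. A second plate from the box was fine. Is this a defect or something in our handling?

This is most likely handling damage from removing the underdrain. All four leaks are where the spatula went in, and the crease suggests that the membrane was torn or lifted from its seal. An intact 0.2 µm membrane should hold broth under gravity.

For the next plate:

1. Peel the underdrain away gradually with gloved hands, working along the edge. If you need a tool, use a blunt plastic one against the outer frame only.
2. Rest the plate by its rim over a sterile tray. Exposed membranes damage easily, and contact with tissue or a wet surface can wick liquid through intact ones.
3. Load sterile broth first and wait five to ten minutes before adding cultures, so that any leak shows up early.

The four wells can't be repaired. I'd use your second plate for the enrichment, because a broken membrane lets sample bacteria in and host cells out. If the first is already running, exclude those wells and their immediate neighbours, which could have smaller tears, and repeat those hosts. Disinfect the bench if the broth was inoculated.

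If wells leak away from the levered corner, or with the underdrain removed gently by hand, send us the lot number and photographs, as that would suggest a defect.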